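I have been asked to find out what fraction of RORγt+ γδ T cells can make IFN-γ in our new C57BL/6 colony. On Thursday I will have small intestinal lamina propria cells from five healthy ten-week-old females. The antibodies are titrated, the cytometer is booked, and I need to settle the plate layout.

The stimulus will largely decide my answer. PMA/ionomycin alone draws almost no IFN-γ from these cells. IL-12 is tempting, but it undercounts them, mainly by missing IL-17A/IFN-γ double producers. I need IL-23 priming, probably because the cells keep their IL-23 receptor after acquiring Tbet.

I will give them 40 ng/mL mouse IL-23 in complete medium for 3 hours at 37°C, without a transport inhibitor. Then I will add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL) for another 3.5 hours. After a cold PBS wash come viability and surface stains, then intracellular RORγt, IL-17A and IFN-γ.

Each mouse also needs a monensin-only well and an unprimed PMA/ionomycin/monensin well. Evidence for the margin over IL-12 is thin, so I will check it in a fourth well primed with 20 ng/mL IL-12 on the same schedule.

I will sum double and IFN-γ single producers as a percentage of live RORγt+ γδ T cells, subtract the monensin-only percentage, and report both subsets with the stimulus named.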